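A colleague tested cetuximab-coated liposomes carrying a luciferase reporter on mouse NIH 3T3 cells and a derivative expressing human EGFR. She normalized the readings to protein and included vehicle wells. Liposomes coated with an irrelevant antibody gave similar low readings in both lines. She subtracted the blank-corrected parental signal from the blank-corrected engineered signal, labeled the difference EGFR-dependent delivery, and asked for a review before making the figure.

First ask whether the targeting antibody can bind the host's own receptor. These are mouse cells, and cetuximab does not recognize mouse EGFR, so her parental line is a reasonable background.

Parental subtraction goes wrong when the host expresses an ortholog that the antibody recognizes. That may happen with cetuximab in hamster kidney cells, where some apparent background can be receptor-mediated delivery. Separating the two then requires blocking each line with free antibody. Her pairing of antibody and species does not offer that route.

The other requirement is similar nonspecific uptake in the two lines, which her irrelevant-antibody liposomes already support.

She should keep the calculation as it is: (engineered with particles − engineered vehicle) − (parental with particles − parental vehicle). Dividing that difference by the blank-corrected engineered signal gives the EGFR-dependent fraction. She can calculate both for each independent experiment and plot the means with their spread. The label is appropriate, and the figure can go ahead.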